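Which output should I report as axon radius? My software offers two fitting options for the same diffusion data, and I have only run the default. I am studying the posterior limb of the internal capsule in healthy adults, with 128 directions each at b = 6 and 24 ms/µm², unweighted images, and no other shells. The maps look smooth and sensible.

Compute both the spherical-mean (SM) and spherical-variance (SV) radius and subtract them, segment by segment. Signal from one axonal compartment leaves no systematic difference. Smoothness and repeatability cannot test that.

Whatever your software offers, you can do it directly. Run a Rician harmonic fit to order six. SM is the order-zero norm and SV the order-two norm, each divided by the unweighted signal. Avoid crossings, and average to an SNR of roughly 100, because noise inflates weak SV.

The radius follows from r⁴ = ln(y₆/y₂₄)/(κ₂₄ − κ₆), with y either √b·SM or b^(3/2)·SV/(2bD∥ − 3). In κ = 7γ²G²δ/(48D₀), enter the gyromagnetic ratio, gradient amplitude, pulse duration and D₀ ≈ 2.5 µm²/ms. Lacking low shells, try parallel diffusivities D∥ from 2.0 to 2.6 µm²/ms.

If the difference holds across that range and beyond simulated noise, report both as effective radii. Resist calling the smaller one correct. Somas vanish from SV, but real glial branches are imperfectly isotropic and can push both values up, ordinarily SM more. The gap alone cannot establish that glia are responsible.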